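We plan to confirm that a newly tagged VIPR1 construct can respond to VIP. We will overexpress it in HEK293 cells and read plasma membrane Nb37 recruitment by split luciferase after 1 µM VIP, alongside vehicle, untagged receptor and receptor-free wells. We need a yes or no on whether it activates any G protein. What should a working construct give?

Best answer: People will worry that the cells' own receptors could answer for yours, but your receptor-free wells cover that.

The design does resemble a risky one, in which a single supposedly selective probe collects signals from several sources. That misleads when the total is credited to just one of them. Nb37, though known as a Gs sensor, also reports Gq/11 activity from VIPR1, so it inflates estimates of Gs.

Your question, however, accepts any G protein. Some of your signal may well depend on Gq/11, and that portion equally shows that the tagged receptor works.

Run the assay as planned. Record five minutes of baseline and 30 minutes after addition, normalise each well, and subtract vehicle. Expect a working construct to give a rise clearly above the receptor-free wells, as the untagged receptor should, and score that as a yes.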